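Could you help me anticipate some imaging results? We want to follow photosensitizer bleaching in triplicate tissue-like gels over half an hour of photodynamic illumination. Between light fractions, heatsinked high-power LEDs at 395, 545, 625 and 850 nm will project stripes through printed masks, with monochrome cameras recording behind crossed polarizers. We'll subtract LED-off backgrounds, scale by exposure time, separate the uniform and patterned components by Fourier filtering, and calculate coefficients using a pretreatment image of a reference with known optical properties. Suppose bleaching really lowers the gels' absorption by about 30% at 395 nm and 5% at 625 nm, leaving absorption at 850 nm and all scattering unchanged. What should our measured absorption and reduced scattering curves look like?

Let's start with what stripe imaging assumes. It was developed for tissue in red and near-infrared light, where scattering dominates absorption and light returns at the wavelength we sent in. Our gels should meet both conditions at the longer wavelengths, so 395 nm is where we look harder.

If absorption there approaches reduced scattering, a diffusion model will mix the two coefficients. That takes heavy pigment loading, though. Roughly 5 µM of a porphyrin contributes about 0.1 to 0.2 per mm, against typical scattering of around 2 per mm, so we'd expect modest bias, partly cancelling in relative changes.

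Our monochrome cameras can also see photosensitizer fluorescence, which crossed polarizers won't remove. To erase the reflectance gain from bleaching, the lost fluorescence would need to be roughly a fifth of the reflected signal. With yields of a few percent, it is more likely to trim a few points from the measured drop. A violet bandpass filter would remove it.

Could drift fool us, given our single reference image? Heatsinked LEDs, once warm, should hold to roughly a percent. That could shift absorption by a few percent, blurring the 625 nm change but hardly threatening the 395 nm one.

So we should see absorption at 395 nm fall by close to 30%, perhaps slightly less, fastest early and then flattening. At 625 nm we expect a shallow decline of about 5%, and at 850 nm a flat line. At 545 nm, any decline depends on the photosensitizer's share of absorption there. Reduced scattering should stay essentially flat at all four wavelengths.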